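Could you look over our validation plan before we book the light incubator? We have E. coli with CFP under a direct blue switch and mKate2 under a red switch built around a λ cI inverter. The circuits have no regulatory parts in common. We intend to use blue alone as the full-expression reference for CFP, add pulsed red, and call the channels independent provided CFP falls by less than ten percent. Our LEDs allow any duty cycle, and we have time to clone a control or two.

Change the acceptance rule, because it would pass a strain whose CFP rises sharply. Blue alone leaves mKate2 off and cI high. That repressor can reduce expression from an unconnected circuit, so your reference may already be depressed.

1. Mark each planned condition as high or low cI. Provisionally expect the least induced CFP where red is absent.
2. Vary both colors from zero and read both proteins. Calculate red dose as peak intensity times duty cycle, and include very dim settings.
3. At constant inducing blue, compute R = CFP(red on) / CFP(red off), using background-corrected fluorescence per OD. Investigate departures in either direction. An increase suggests relief from cI, and a decrease suggests burden. No change could conceal both.
4. Clone the red sensor without the inverter and rerun the grid. Loss of CFP's red dependence implicates the inverter. Expect reversed switching and possibly much weaker mKate2, which leaves burden unmatched.

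The supporting evidence is narrow, and not every pairing is affected. If yours is, try an inverter-free red channel and validate it in the same way.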